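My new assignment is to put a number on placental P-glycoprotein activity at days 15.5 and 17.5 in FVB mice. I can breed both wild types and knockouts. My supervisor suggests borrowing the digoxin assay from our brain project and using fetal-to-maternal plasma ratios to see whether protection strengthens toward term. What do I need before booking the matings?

First I need a probe that responds at the placenta. Digoxin's roughly fortyfold brain response in late-pregnant FVB knockouts is tempting, but its fetal ratio barely budges in those animals, so I would underestimate the pump. Paclitaxel's fetal ratio increases about threefold with deletion at my earlier age and seven- to eightfold at my later one.

Each age therefore needs its own matched controls, with both parents knockouts because the barrier belongs to the fetus. I'll book four groups, infuse paclitaxel to a plateau, and compare genotypes within each day.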